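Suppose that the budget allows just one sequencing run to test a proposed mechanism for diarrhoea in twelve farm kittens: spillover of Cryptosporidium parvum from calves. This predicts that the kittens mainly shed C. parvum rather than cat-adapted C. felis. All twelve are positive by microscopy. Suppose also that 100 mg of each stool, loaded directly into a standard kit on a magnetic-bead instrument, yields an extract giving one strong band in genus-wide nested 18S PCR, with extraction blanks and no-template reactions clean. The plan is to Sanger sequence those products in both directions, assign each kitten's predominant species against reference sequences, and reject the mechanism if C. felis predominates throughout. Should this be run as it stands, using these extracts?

The test requires that the extracts contain amplifiable Cryptosporidium DNA, that the products represent the predominant species, and that their sequences separate C. parvum from C. felis.

Extraction is the first doubt. Oocysts have tough walls, and a magnetic-bead instrument purifies DNA without necessarily breaking them mechanically. Direct loading could therefore give poor yields. However, every extract produces a strong band, with clean blanks and no-template reactions. Nested PCR does not show that recovery was efficient, but it does show that neither poor lysis nor inhibition prevented amplification. Sequencing will itself reveal any off-target product.

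Representation is the next concern. Incomplete lysis would mislead if it strongly favoured one species, but the two have similarly constructed oocysts, and the genus-wide primers target conserved sites. A small number of starting templates could let a minority species win by chance in one reaction, but that would hardly produce C. felis in all twelve if C. parvum really predominated. Carry-over of a single product into every sample is also hard to reconcile with the clean controls.

Sanger sequencing can miss a minor species, but the prediction concerns what the kittens mainly shed, so a trace of C. parvum would not rescue it. A substantial mixture should appear as overlapping peaks, especially after insertions or deletions, and would not be read as clear C. felis predominance. The two species differ at many positions in the 18S variable region, so clean reads in both directions should distinguish them readily.

Finally, the decision rule fits the evidence being collected. Predominant C. felis throughout would contradict the stated prediction. Predominant C. parvum would leave spillover possible without proving that calves were the source, and the plan claims no such proof.

None of these risks justifies re-extraction or a different assay. Sequence the products from these extracts in both directions as planned.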